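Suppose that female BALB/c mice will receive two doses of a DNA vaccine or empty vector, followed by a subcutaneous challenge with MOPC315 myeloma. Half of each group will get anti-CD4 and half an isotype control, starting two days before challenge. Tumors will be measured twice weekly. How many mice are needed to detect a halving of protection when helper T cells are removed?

A power calculation needs an expected effect, and this one assumes that a single surface molecule singles out a single cell type. Markers earn their reputations in a limited range of tissues, and elsewhere they can pick up other cells. Cytometrists who discard CD14-positive cells to remove monocytes, for example, also discard some genuine T cells when the sample is human liver.

Here the unfamiliar tissue is the graft. If the antibody attacks it, tumor growth will fall just as the loss of helper cells makes it rise. Protective cells could look dispensable, and no number of mice would remove that bias.

Although it is a plasma cell tumor, MOPC315 reportedly expresses CD4, which is probably why anti-CD4 can slow its growth. The evidence is thin, so stain your own challenge stock before fixing group sizes. Use the depleting clone with a viability dye, Fc block, an isotype control and splenocytes as a positive control. Stain tumor from untreated mice too, gating out host lymphocytes. If both are negative, calculate numbers for the four planned groups. If either is positive, calculate them for a transfer experiment, in which naive mice receive negatively selected immune T cells, with or without the CD4 subset, and no depleting antibody.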